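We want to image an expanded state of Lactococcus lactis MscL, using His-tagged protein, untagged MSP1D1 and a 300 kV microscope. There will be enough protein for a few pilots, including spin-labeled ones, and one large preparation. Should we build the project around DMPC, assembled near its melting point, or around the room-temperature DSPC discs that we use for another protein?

Best answer: The argument for a short lipid is borrowed from vesicles, and you would be applying it inside a ring of fixed size. A free bilayer settles at its preferred area per molecule. An encircled patch may be unable to, so its thickness and tension need not follow the handbook. With MSP1D1 as the ring, DMPC could leave your channel shut, and you might decide that lipids cannot move it, since even a thin one failed.

For E. coli MscL, ranking by bulk thickness gives the wrong answer. DMPC and DOPC discs hold it closed, while DSPC, assembled far below its 55 °C melting point, favors flattened, expanded states. Possibly those discs retain too few lipids, which then stretch.

That is evidence from one channel, so make DSPC your first candidate and let the pilots decide. Start near 1:1:80 protein:scaffold:lipid, with 40 minutes at room temperature and then adsorbent beads overnight at 4 °C. Make DOPC control discs alongside. Compare both DEER distributions with a simulated closed one, and commit the large preparation to DSPC if it reproducibly lies further from closed than the control does.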